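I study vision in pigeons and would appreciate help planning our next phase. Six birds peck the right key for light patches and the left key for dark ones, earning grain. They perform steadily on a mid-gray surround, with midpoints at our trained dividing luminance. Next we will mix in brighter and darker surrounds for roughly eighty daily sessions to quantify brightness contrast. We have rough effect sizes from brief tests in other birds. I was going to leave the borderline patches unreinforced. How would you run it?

Give each surround its own reinforcement cutoff, and keep it at the bird's currently estimated perceptual midpoint. Even with borderline patches unreinforced, a dark surround will cause mostly mistaken "light" responses on the scored patches. Eighty sessions gives a pigeon ample opportunity to correct for this, making contrast look weaker than it is.

For each bird, express log luminance relative to the trained divider as x, and fit:

Pr(light) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c).

Φ denotes the cumulative normal, λ lapses and S_c sensory noise. P_c is the surround's perceptual shift, set to zero on your interleaved mid-gray trials, while D is a key preference spanning all surrounds.

Build the initial priors from your other birds, wide enough to cover individual and daily variation. Start at their means, then update peck by peck once every condition has been shown. Deliver grain for "light" above the posterior mean of P_c and for "dark" below it, without including D.

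I know of no validation in pigeons, so try simulated learners first and watch for shifts that fade across days.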